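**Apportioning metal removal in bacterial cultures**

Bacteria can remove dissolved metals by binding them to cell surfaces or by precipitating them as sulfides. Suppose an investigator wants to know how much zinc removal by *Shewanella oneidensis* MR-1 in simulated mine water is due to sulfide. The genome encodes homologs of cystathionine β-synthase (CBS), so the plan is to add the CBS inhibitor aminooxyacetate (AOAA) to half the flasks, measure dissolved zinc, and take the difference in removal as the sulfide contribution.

This subtraction assumes that the treated flasks lack sulfide, yet they may have more. In aerobic LB at 30°C, 50 μM AOAA raises H₂S release by MR-1. The organism's CBS homologs are annotated as cysteine synthases, which normally consume sulfide, and deletion of *cysK* likewise raises release. AOAA probably blocks this consumption. If the same rise occurred in the zinc experiment, the calculated contribution could be negative even though sulfide was precipitating metal.

The rise is not established for mine water, and homology cannot predict the direction there. First grow parallel cultures in the working medium with and without AOAA, beginning at 50 μM. Omit the zinc for this check, since it traps sulfide. Measure H₂S by methylene blue, below saturation, and divide by cell density.

A reproducible increase should be accepted as genuine. One practical way to interpret it is to compare the wild type with *cysK* deletion and complemented strains, which shows whether that gene restrains net release. Unless AOAA demonstrably lowers H₂S, reject the treated flasks as a low-sulfide control.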